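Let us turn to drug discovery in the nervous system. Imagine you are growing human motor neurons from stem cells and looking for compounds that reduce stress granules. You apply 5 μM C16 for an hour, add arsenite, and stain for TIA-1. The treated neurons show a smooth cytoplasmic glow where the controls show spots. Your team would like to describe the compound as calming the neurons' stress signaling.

Those pictures cannot tell you that signaling has calmed. In rat kidney cells, this C16 exposure can largely prevent granules while leaving eIF2α phosphorylation undiminished. You would never predict that from knowing that arsenite activates HRI and C16 inhibits PKR. Whether neurons behave likewise is something you must test.

The glow is your clue. C16 resembles actinomycin D in shifting nuclear TIA-1 and HuR to the cytoplasm. Although TIA-1 promotes aggregation, extra RNA-binding proteins may help keep liberated mRNA dissolved.

So outline the nucleus and cytoplasm of each cell body, and take mean nuclear HuR over mean cytoplasmic HuR. Compare drug with vehicle, both before and after arsenite. A drop means relocation. Then recount granules using endogenous YB-1, because a rising TIA-1 background can hide spots, and measure phosphorylated eIF2α.

If the ratio drops, granules vanish and phosphorylation holds, your neurons are still signaling stress. Report granule suppression accompanied by relocation, without claiming that HuR caused it, and test PKR separately by knockdown.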